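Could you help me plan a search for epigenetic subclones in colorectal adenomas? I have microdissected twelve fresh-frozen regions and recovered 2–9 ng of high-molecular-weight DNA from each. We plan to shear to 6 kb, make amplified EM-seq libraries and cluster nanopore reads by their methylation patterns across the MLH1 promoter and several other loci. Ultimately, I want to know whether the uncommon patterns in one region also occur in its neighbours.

You can only find an uncommon pattern if a molecule carrying it reaches PCR intact. Your most important choice is therefore how you denature before deamination. The customary 85 °C in 20% formamide gives less library from samples like yours, probably because heat breaks long strands. Deeper sequencing cannot retrieve them, and copies of one survivor can resemble a subclone.

I suggest this plan.

1. Shear, ligate adapters and perform TET2/BGT protection normally.
2. Clean up on beads and elute in just 6.6 µL. If you have already used more, concentrate the whole eluate, since taking a portion discards rare molecules.
3. Mix in 13.4 µL formamide to make 20 µL at about 67%. This lets the strands separate with less heat.
4. Heat for 10 minutes at 80 °C, then move the tubes straight to ice.
5. Assemble the 100 µL deamination in those same tubes and incubate as usual. You need not remove the formamide, because APOBEC works at the resulting 13.4%.
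6. Purify, then amplify with a long-range polymerase that accepts uracil, such as KOD One.
7. Deplete short products with 0.82–0.9 volumes of ProNex beads and sequence. Plan your clustering windows around a read N50 of roughly 5 kb.
8. Check conversion with an unmethylated spike-in, because unconverted reads could form a false methylated cluster.
9. Remove duplicates before clustering, and report the unique molecules at each locus. Absence of a pattern means little where that count is small.

These settings have had only limited testing, so try them on spare DNA first, especially if your enzyme formulation differs or your deamination volume is smaller. Give both denaturation conditions equal input and PCR cycles, then compare duplication and CpG coverage at the same depth. Stay with frozen tissue too, as this will not restore long molecules from formalin-fixed blocks.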